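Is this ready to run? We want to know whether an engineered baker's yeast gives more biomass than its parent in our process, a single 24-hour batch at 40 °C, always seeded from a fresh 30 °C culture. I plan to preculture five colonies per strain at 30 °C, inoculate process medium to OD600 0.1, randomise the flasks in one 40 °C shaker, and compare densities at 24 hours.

Most people would ask about hot spots in the shaker, but randomising keeps those from systematically favouring either strain.

What made me pause is that the cells are raised in one environment and scored straight away in another. Organisms carry their past with them: killifish tested in warm water keep extra heat tolerance even after weeks in the cold. In yeast fresh from 30 °C, a real advantage at 40 °C can be invisible for a day or two, so a claim about sustained growth takes about seven daily passages.

But carryover misleads only when the early response stands in for a later, settled one. Your process starts with cool-grown cells and ends a day later, exactly as your test does. An advantage that emerged on day three would never reach your harvest.

Run it as written, and compare the 24-hour densities with a two-sided Welch's t-test.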